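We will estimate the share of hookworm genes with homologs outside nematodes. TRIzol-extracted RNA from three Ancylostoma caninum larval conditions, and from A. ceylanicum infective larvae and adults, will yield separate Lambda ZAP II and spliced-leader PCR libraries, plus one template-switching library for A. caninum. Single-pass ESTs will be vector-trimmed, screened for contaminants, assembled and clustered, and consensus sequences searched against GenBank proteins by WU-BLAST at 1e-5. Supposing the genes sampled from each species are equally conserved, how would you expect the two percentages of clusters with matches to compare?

Let's imagine that we finish with clean, contaminant-free clusters and a convincing gap between the species, although their genes are equally conserved. Working backwards, BLAST scores only the coding sequence we give it. A moderately conserved protein may easily pass 1e-5 with 180 residues and fail with 60, while a read consisting mostly of untranslated sequence may match nothing. Trimming and contaminant screening cannot tell us that this has happened.

Would coding length differ systematically between our species? It easily could, because they have different mixtures of libraries. Lambda clones are often truncated and can be rich in 3′ untranslated sequence. Spliced-leader PCR captures 5′ ends but favours short transcripts. Template switching can capture full-length messages, but it also accepts broken RNA, and amplification then favours the short products. Only A. caninum has that library. Each library also has its own read quality, and single-pass frameshifts break up alignments, especially in singletons that have no other reads to correct them.

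How large must the effect be? Homologs outside nematodes are distant, so many lie near the detection threshold. As a rough illustration, suppose adequate coding sequences match 60% of the time and short ones 20%. If short sequences make up a fifth of one collection and half of the other, we get 52% versus 40% with no biological difference. Variation of that order between EST libraries is quite plausible. Different life stages could also matter, but our assumption of equal conservation sets that aside.

So we should not expect the raw percentages to agree. The species with shorter usable coding sequences will score lower, and A. caninum is the likelier candidate, although the direction needs checking against the actual reads. We should compare open reading frame lengths and quality by library, then compare match rates within length classes or after trimming to equal coding lengths. On that footing the percentages should converge, while both raw figures will underestimate the true share.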